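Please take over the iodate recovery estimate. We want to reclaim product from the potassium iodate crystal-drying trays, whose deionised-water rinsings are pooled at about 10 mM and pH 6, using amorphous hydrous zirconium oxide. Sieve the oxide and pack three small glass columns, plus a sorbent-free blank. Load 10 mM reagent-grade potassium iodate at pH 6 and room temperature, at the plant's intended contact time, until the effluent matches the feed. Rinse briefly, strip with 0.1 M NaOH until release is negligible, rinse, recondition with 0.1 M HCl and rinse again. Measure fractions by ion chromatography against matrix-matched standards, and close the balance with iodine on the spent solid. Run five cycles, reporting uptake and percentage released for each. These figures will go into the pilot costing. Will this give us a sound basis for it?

What matters first is whether our bottle of reagent iodate fairly represents the plant stream. Hydrous zirconium oxide also binds phosphate, sulfate and carbonate, so a clean feed could badly overstate uptake from a mother liquor. These rinsings, however, are finished crystals dissolved in deionised water, and we are matching their concentration, pH and contact time. There is no evident source of competitors beyond a little atmospheric carbon dioxide, which should be minor against 10 mM iodate.

Next, let's follow the iodate through a cycle. It binds to protonated surface sites, and hydroxide releases it by reversing the surface charge and competing for those sites. Some may remain trapped, and the amorphous solid may age or retain chloride after reconditioning. Those effects would make later cycles differ from the first, but five cycles with separate uptake and release figures will expose that. Loading until the effluent matches the feed gives us saturation capacity, while the collected fractions also show early breakthrough, so the costing has both available.

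Could the chemistry corrupt the balance? Iodate is an oxidant in acid, but we supply no iodide or organic reductant, and 0.1 M HCl is a mild treatment that comes only after stripping and rinsing. Appreciable iodine loss therefore seems unlikely, and analysing the spent solid would distinguish retention from disappearance. Liquid held in the bed could masquerade as recovered product, but the rinse and blank column address that. Matrix-matched standards deal with hydroxide disturbing the chromatography. The eluate will be alkaline and rich in sodium, so converting it to saleable potassium iodate is a downstream cost, but that does not invalidate these measurements.

I would go ahead as planned. I am fairly confident that the risk of misleading uptake or release figures is low, because the test feed closely matches the real one and the balance checks the plausible losses. The results should give a sound basis for costing the sorption step at pilot scale.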